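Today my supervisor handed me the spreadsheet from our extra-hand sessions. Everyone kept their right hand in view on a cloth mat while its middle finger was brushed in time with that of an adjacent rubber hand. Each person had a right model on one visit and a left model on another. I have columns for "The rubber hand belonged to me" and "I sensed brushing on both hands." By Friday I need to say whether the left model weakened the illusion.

I will test the belonging column by itself, taking right minus left for each person and dividing the mean difference by its standard error to get a paired t. Merging the columns could bury the answer, because with the real hand showing, a mismatched model can lose ownership yet still evoke touch on both hands. I will report brushing separately, without treating high ratings as proof of ownership. The case for touch being unaffected is still slim, so I would need an equivalence test to say that.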